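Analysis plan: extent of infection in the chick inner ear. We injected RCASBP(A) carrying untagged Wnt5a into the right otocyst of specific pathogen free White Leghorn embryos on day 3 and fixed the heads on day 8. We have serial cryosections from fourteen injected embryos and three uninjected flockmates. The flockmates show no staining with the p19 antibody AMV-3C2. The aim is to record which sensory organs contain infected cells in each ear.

The insert is untagged, so the map would rest entirely on p19, a Gag protein that endogenous proviruses commonly make even in certified embryos. Expression differs among flockmates and forms patches resembling infected clones, so our three negative controls cannot clear any injected ear.

We will therefore score infection by subgroup A envelope, which the endogenous subgroup E loci lack. We will use anti-A antiserum or an in situ probe against the A-specific regions of gp85, validated on known infected tissue and uninjected Gag-positive tissue. Patches showing only p19 will not count.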